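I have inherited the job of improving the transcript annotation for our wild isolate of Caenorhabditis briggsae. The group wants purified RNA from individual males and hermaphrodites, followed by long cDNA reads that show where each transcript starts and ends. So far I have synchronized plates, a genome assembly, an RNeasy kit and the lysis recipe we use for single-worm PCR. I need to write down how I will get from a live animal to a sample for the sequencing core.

I should bead-mill the intact worms in guanidine buffer, with no digestion beforehand. Our PCR recipe relies on warm detergent and proteinase K, and RNA can break down considerably in that mixture, probably because lysis outpaces nuclease inactivation. Even using it to soften the cuticle before milling would invite the damage. I would see a normal yield, then risk annotating truncated cDNAs as real transcript starts. Milling alone should give me about the same quantity with its length preserved.

These are my provisional conditions for the TissueLyser.

1. I will give every animal its own mill-safe tube holding 350 µL of RLT, supplemented to 1% beta-mercaptoethanol, and one RNase-free 5 mm steel bead.
2. I will wash the worm, carry it over in as little liquid as possible, and verify that it went in.
3. Without waiting or heating, I will run two 2-minute rounds at 20–30 Hz at room temperature, turning the rack around between them.
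4. I will clear the lysate for 3 minutes at top centrifuge speed and take the supernatant.
5. I will store that at −80°C, or add one volume of 70% ethanol and finish on an RNeasy column with the smallest allowed elution.

The case for this approach rests on limited evidence in C. elegans, with integrity established only for pools. I will therefore rehearse on triplicate pools of roughly 30 C. briggsae, measuring amount by fluorometry and integrity by capillary electrophoresis. I want crisp ribosomal peaks and an RNA Quality Number of 8 or better. If bodies survive or recovery is poor, I will extend the milling or use smaller beads. If the RNA is degraded, I will work faster and limit warming.

The core needs to hear that single animals give too little RNA for reliable routine checks. A control pool will accompany them, and I will examine cDNA length and gene-body coverage for every individual before annotating anything.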